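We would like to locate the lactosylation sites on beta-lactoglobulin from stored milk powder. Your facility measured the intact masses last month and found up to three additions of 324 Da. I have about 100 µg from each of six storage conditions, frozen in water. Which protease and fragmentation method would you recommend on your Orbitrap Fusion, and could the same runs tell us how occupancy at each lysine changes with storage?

I would use Glu-C with EThcD, provided the Fusion has the ETD option. Lactosylation blocks tryptic cleavage at modified lysines, whereas Glu-C generally gives matching modified and unmodified peptides. Electron transfer preserves the sugar for localisation, while HCD mainly produces neutral losses.

Take 20 µg per condition, reduce with 5 mM DTT at 37 °C and alkylate with 15 mM iodoacetamide. Digest overnight at 25 °C with 1:20 to 1:50 Glu-C in phosphate near pH 7.5, then desalt. Remove any residual lactose first and avoid heating, which can create or degrade adducts. A separate chymotrypsin digest will help fill coverage gaps.

Acquire HCD and EThcD on the same precursors, with about 20 to 25% supplemental activation. Search for 324.106 Da on lysine and the protein N-terminus, including variants A and B. Without ETD, stepped HCD identifies the peptides, but with less certain localisation.

Yes, the same runs can track occupancy. Divide each modified peptide's MS1 area by the total for all its forms. This gives apparent occupancy, because ionisation efficiencies differ, but it is good for comparing storage conditions. Neighbouring lysines may need reporting together if their isomers coelute.

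Pilot the most modified sample first, then run triplicate digests in random order and compare the trends with your intact masses.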